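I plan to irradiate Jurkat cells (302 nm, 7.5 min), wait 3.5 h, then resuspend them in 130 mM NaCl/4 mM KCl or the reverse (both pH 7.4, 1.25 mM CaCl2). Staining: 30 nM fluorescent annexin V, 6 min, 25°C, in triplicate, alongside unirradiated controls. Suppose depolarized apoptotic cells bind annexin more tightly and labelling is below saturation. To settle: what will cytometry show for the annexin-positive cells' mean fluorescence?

Apoptotic cells lose potassium and may already be partly depolarized, which matters because the comparison relies on the two buffers setting different membrane potentials. To erase the contrast, however, the annexin-positive cells would have to be almost unresponsive to external potassium. At 3.5 h, most should be in early apoptosis, with intact membranes and a substantial potassium gradient. Even if internal potassium had fallen to roughly 50 mM, its equilibrium potential would be about −65 mV in 4 mM KCl and +25 mV in 130 mM KCl. The actual shift will be smaller because other ions also cross the membrane, so partial depolarization should narrow the difference without removing or reversing it.

Calcium, pH, ionic strength and staining time are matched, and both samples reach the same stage of apoptosis before the buffers change. Below saturation, tighter binding therefore puts more annexin on each cell at the same 30 nM concentration.

**The annexin-positive cells will have a higher mean fluorescence in 130 mM KCl/4 mM NaCl than in 130 mM NaCl/4 mM KCl.** Their peak should move to the right, while the percentage of positive cells changes comparatively little. Unirradiated cells should remain mostly dim in both buffers because they expose little phosphatidylserine. The size of the increase depends on the affinity change and the starting occupancy, so report it as the ratio of high-potassium to low-potassium mean fluorescence across the triplicates.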